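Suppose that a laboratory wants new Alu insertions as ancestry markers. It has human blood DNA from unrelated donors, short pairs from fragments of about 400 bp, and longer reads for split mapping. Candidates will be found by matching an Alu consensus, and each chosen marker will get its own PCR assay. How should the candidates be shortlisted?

Cell-culture artifacts need not concern us, since the DNA comes directly from blood.

The difficulty is that novelty is inferred from resemblance. Anything already present that resembles the target can pass as new, including its evolutionary kin, and the error extends as far as the evidence reaches.

Reference Alus are one such source, and unusually sized fragments project them hundreds of bases outward. Another is 7SL RNA, from which Alu arose, and which RepeatMasker files under srpRNA. Assays would be wasted on insertions that no donor carries.

The shortlist therefore needs two masks. Discard all candidates within 200 bp of a 7SLRNA annotation, an empirical width. Then discard those supported only by pairs within one fragment length of any reference Alu, taking an upper percentile of the measured lengths, which will exceed 400 bp. Retain candidates near Alus when long, uniquely anchored split reads support them, as fragment length has no bearing on that evidence.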